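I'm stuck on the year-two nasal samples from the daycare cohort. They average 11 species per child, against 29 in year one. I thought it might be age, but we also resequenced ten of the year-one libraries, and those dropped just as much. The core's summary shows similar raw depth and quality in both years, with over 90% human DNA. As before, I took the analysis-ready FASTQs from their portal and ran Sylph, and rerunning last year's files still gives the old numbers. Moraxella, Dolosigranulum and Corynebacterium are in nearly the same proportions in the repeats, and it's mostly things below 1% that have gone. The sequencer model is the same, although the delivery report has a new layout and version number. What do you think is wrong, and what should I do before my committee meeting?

My best bet is that the core now removes human reads more strictly. In host-rich samples, Bowtie2 --very-sensitive-local with mates unpaired can more than halve Sylph richness, because it accepts short matches and removes reads supporting rare species while the dominant ones barely move. The repeats rule out age and extraction.

Masking, a read cap or new deduplication are also possible. Compare both deliveries of the ten repeats with seqkit stats -a. Extra Ns indicate masking, uniform counts suggest a cap, and otherwise their logs should locate the loss.

Today, request the changelog, host removal settings and both years' unprocessed FASTQs. Run those ten through one pipeline at equal non-human depth, under both old and new settings. If richness follows the settings and agrees between years, reprocess everything identically. If the years still differ, check duplication and library degradation before resequencing.

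Show your committee the paired repeats as evidence of a technical effect, present the dominant genera, and hold the richness comparison. Neither count is necessarily right, since the lost species could be real or false calls from leftover human reads.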